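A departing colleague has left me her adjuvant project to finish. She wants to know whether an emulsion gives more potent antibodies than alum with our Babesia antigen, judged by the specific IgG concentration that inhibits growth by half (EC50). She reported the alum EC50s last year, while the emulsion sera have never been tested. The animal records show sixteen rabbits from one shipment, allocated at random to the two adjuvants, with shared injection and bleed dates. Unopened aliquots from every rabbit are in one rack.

My first question is whether these groups come from separate rounds of immunization. If they did, I would need new animals with a concurrent comparator, because there is some evidence that cohorts given the same vaccine can differ two- to threefold in potency per microgram. Running their sera side by side would not remove that.

The records settle it. These rabbits were one randomized shipment, dosed and bled together, and only the testing happened at different times. I can use the rack as it is.

I will purify IgG from all sixteen, quantify specific IgG against the same tag-free antigen, and titrate both groups together, balanced across plates. Each well's specific IgG is its total IgG multiplied by that rabbit's specific-to-total ratio. A four-parameter logistic fit against log concentration will give me one EC50 per rabbit, and I will report the emulsion-to-alum geometric mean ratio with its confidence interval. An interval wholly below one favors the emulsion.

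Last year's alum numbers will give me a handy check for drift or storage damage. I can book the plate reader now.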